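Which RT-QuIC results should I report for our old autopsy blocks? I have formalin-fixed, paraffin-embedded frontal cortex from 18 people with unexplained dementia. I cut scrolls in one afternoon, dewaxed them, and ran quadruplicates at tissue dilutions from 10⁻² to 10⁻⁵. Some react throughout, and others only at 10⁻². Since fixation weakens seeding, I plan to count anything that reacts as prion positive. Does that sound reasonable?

Recut the reactive blocks first, using one new blade to trim away each exposed face and a second new blade to take the sample. Prions carried over on a microtome can react again even in fresh homogenate, whereas random reactions may fade on repetition.

Then make your calls at a single dilution. Dewaxed brain amplifies at 10⁻² and 10⁻³, but negatives can react there too, so counting every signal invites false diagnoses. Laboratories differ on this, and you should check yours by titrating dozens of identically processed negatives beside strong and weak positives. Cleanly recut and retest any reactive negatives, then pick the dilution that separates the groups best. Try 10⁻⁴ tissue first, which is 1:1,000 of a 10% homogenate.

For each sample, average the maximum fluorescence of four wells. A positive must exceed the negatives' mean plus five standard deviations, with at least two wells rising. Verify these settings on independent known samples.

Dilution can miss weak cases, so send blocks that still react only when concentrated for immunohistochemistry.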